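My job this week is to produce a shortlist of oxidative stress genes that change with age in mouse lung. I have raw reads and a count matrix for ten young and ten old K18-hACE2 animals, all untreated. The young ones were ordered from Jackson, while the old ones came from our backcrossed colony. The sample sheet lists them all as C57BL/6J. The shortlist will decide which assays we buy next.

Before fitting age, I need to know whether these groups share an Nnt genotype, since that gene affects mitochondrial redox balance. The sheet cannot tell me. The line started on C57BL/6J × SJL/J, so the purchased mice might all have an intact copy, and our own backcrossing may have left some carriers.

The matrix will not help either, as the deleted allele still yields RNA. For each mouse, I will count read pairs with exact 31-base matches to retained exon 2 and to exon 9, after checking that the latter lies inside the deletion. Good support for both means a carrier. Abundant exon 2 alone means homozygous deletion, provided that half its count, multiplied by the exon 9 to exon 2 ratio in comparable carriers, is well above five. Anything doubtful goes to PCR.

Then I will lay genotype out against age. If it varies within the groups, it enters the model. If it tracks age, I must report that the effects cannot be separated. Source already tracks age, so the shortlist needs that warning either way.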